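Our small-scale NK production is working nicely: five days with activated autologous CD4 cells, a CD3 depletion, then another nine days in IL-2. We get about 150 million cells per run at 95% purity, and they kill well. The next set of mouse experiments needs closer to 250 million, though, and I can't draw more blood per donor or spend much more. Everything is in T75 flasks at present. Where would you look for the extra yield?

I'd look first at feeding and cell density during the nine days in IL-2. You need about 1.7 times the yield, which is less than one extra doubling, and crowded T75s can easily cost you that. In order, I would try these:

1. Keep the cells from getting crowded. Count every two days and dilute to about 0.5 million per mL, staying below 1.5 to 2 million. Add fresh IL-2 at your usual concentration for the whole volume. For 250 million cells you'll need roughly 150 to 200 mL at the end, or about seven to ten T75s at 20 to 25 mL each.

2. Measure losses at the depletion. NK cells can pick up CD3 from activated CD4 cells, so the beads may remove some of them too. Compare absolute NK numbers before and after, and check the bead-bound fraction. Count live CD56+ NKp46+ singlets including CD3-dim ones, since a strict CD3-negative gate would hide this loss. If you recover less than about 70%, break up clusters in buffer with 2 mM EDTA, filter, and check you're within the column's labelled-cell capacity if you use one. If many NK cells are still retained, try fewer beads on a small aliquot, or sort out only the CD3-bright cells, and check T cell carryover at harvest. CD4 depletion may have the same problem. Anything saved here carries through to harvest.

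3. Extend the culture by two to four days. If the cells are still doubling every three days or so at day 14, this alone could get you there. Recheck killing and CD3 content, since residual T cells can grow out.

4. Add IL-15 at 5 to 10 ng/mL after depletion. This is most useful if growth slows despite good feeding, but it adds cost and may change the phenotype, so compare it with your current product.

On the next run, split off a few million depleted cells and compare your current method, tighter feeding, and tighter feeding plus IL-15. Count each on days 14 and 17, and test killing on the best. Leave the five-day co-culture alone, since it's working.

If that falls short, a G-Rex six-well plate is the next thing to price, as it supports much higher densities with less handling. Irradiated K562 feeders expressing membrane-bound IL-21 would give far more cells, but change the product enough that you'd need to revalidate it before the mouse work.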